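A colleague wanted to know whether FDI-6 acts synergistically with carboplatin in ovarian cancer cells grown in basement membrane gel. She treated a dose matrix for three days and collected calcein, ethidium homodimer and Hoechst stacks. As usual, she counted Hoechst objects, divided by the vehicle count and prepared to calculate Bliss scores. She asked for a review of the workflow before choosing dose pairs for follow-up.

The counts need rebuilding before any synergy score is calculated. At high doses, FDI-6 can make the nucleus undetectable in around half the cells, and ethidium may leave those cells unmarked. Her workflow scores them as eliminated. If carboplatin changes how often this happens, a staining change could pass for synergy, while separately counted fragments could conceal a real interaction.

She should find bodies in calcein without nuclear seeds, add ethidium-positive dead cells, and tabulate inseparable colonies separately. DNA pieces should then be attached to their bodies, with each cell retained whether its nucleus is intact, fragmented or undetectable.

She can then calculate S, the count of calcein-positive, ethidium-negative bodies relative to vehicle. Bliss excess is S(A) × S(B) − S(combination). Beside each score belong the colony measurements and the fractions of all cells with undetectable and fragmented nuclei.

Her line may respond differently from others, so blinded hand counts should check every condition. A second DNA dye after fixation would test whether DNA remains, and a regrowth assay would test whether the cells still divide.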